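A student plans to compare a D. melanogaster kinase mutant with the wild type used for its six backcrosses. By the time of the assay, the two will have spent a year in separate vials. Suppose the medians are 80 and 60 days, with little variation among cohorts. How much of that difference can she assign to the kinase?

Each survival curve arises from a genotype together with the microbes passed along in its vials. Write the observed median as L × (1 − f), where L is the healthy median and f is the fraction lost to infection. For mutant m and control c:

Observed ratio = (Lm / Lc) × (1 − fm) / (1 − fc).

If both healthy medians are 80 days and only the control loses a quarter, the ratio is 80/60 with no genetic benefit. Backcrossing matches backgrounds and replication reduces noise, but neither removes the second factor.

She must therefore address f. Nora virus probably causes such losses, although other microbes may, and bleaching restores Nora-positive stocks regardless. She should screen both stocks by RT-qPCR, pooling flies older than three weeks. A positive in either calls for bleaching both. It is also the first thing to try if a negative control falls well short of another wild type.

Embryos get 3% bleach for 3 minutes and two distilled water washes of 1 minute each. She should assay retested descendants beside unbleached flies, and take only the advantage remaining after cleaning forward to rescue.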